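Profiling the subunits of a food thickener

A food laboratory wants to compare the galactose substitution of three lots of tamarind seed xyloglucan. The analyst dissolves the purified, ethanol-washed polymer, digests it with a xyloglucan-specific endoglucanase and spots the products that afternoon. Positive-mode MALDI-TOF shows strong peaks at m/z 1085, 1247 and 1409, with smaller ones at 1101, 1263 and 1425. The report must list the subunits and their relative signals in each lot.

These oligosaccharides were released from purified polymer by a hydrolase only hours before measurement. Their origin matters because a peak 16 Da above a sodium adduct can represent either a potassium adduct or an extra oxygen. Oxidation is a serious possibility for free oligosaccharides that have accumulated in germinating seeds lacking α-xylosidase. Here, ethanol washing has removed small free sugars, and the enzyme simply hydrolyzes the backbone. Traces of potassium are common in reagents and plant products, so the usual reading as sodium and potassium pairs is appropriate.

The analyst can work from the existing spectra.

1. Check the calibration against standards covering the mass range, and disregard any signals also present in the matrix or enzyme blank.

2. Assign the sodium adducts. The calculated values are 1085.34 for Hex₄Pent₃, 1247.39 for Hex₅Pent₃ and 1409.44 for Hex₆Pent₃. In tamarind xyloglucan, these correspond to subunits with zero, one and two galactose residues.

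3. Assign the companions as potassium adducts. Replacing sodium with potassium adds 15.974 Da, giving 1101.31, 1263.36 and 1425.42.

4. Integrate the peaks, treating baselines and isotopes in the same way throughout. Add the sodium and potassium areas for each subunit, since both come from the same sugar. Listing them as six compounds would misdescribe the digest.

5. Divide each combined area by the total for all three subunits and multiply by 100. Average the replicate spots, then compare the lots against the variation between replicate digests.

The report should describe these values as percentages of signal, because the subunits need not ionize identically. It should also give compositions without specifying galactose positions, because intact mass cannot distinguish positional isomers. A lot with a greater share of signal in the two larger subunits is more heavily galactosylated. The routine MALDI profile is sufficient to answer the laboratory's question.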